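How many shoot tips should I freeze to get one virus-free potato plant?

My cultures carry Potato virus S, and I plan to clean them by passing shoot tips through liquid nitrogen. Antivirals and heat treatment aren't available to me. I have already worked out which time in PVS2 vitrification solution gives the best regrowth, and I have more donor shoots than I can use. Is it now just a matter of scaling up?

Change the exposure first. Lengthen it until only about 3–5% of frozen tips regrow, because your best time probably protects infected cells near the meristem too. Shortening or moderately extending it costs shoots without clearing this virus. You still need the freezing, as long exposure alone is ineffective.

Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours. Pilot 120, 135 and 150 minutes in PVS2 at 22°C, then freeze on foil for an hour. Thaw in 1.2 M sucrose prewarmed to 40°C and leave for 20 minutes at room temperature. Hold overnight on 0.6 M sucrose, then move to recovery medium, keeping the first week dark. Choose the time by counting organized shoots, since many surviving tips never make one.

For a 95% chance of a clean plant, freeze ln(0.05)/ln(1−y) tips, where y is the regrowth fraction times the clean fraction. Assuming one in 60 gives about 180. The evidence is thin, so use more. Test all regenerants by RT-qPCR at three months, and retest negatives after three greenhouse months.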